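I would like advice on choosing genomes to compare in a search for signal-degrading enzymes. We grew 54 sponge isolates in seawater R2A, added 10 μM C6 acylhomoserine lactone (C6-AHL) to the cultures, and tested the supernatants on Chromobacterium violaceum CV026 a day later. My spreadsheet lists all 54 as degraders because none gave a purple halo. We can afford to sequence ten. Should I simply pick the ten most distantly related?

Such scores arise whenever CV026 stays colorless, and seawater R2A can cause that without cells. Your spreadsheet may therefore describe the medium, so rescreen before sequencing.

Keep R2A for growing the isolates, then pellet them and exchange all the medium for an equal volume of phosphate-buffered saline containing 10 μM C6-AHL. Shake overnight at 30°C beside a cell-free tube of that solution, and plate the supernatants. Provided the cell-free tube gives a strong halo, choose up to ten diverse isolates from those whose halos shrink or vanish.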